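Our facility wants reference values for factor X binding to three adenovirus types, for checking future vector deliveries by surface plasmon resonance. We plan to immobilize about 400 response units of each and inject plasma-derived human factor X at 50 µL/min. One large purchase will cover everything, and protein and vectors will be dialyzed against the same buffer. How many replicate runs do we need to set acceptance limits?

Most people would ask first about refractive index jumps, but dialysis against a common buffer covers those. I'm more concerned that every replicate draws on one purchase.

A product's specification leaves some of its contents uncontrolled. Repeats from one batch faithfully reproduce whatever those contents do, and the named ingredient gets the credit. Gold nanoclusters grown in albumin, for instance, glow slightly brighter when the protein still carries its fatty acids, probably because these alter the clusters' surroundings.

Plasma-derived factor X can carry traces of its active protease form, factor Xa, which disturbs these measurements on some adenovirus types but not others. It may cleave capsid proteins, though that is unproven. The evidence is practical experience, with no established size or direction for the error. Your limits could end up centred on an artifact, so that a good delivery fails once you change factor X lots.

A shared stock therefore won't make your three references comparable until you inactivate the Xa. Add the covalent inhibitor GGACK to the thawed factor X at 125 µM, leave it for 30 minutes on ice, and then do your dialysis. Remeasure the protein concentration and confirm inactivation with a chromogenic Xa substrate. Then run a pilot on fresh surfaces of all three types, and choose your replicate number from the scatter you get with treated protein.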